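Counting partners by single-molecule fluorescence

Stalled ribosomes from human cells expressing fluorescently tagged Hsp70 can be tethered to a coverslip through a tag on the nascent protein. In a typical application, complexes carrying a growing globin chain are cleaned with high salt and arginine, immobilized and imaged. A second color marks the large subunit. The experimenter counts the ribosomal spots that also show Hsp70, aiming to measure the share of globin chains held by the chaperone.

Scoring every two-color spot as a chaperoned chain could overstate binding, possibly by the whole count. Stringent washing can dislodge the 40S, apparently exposing ribosomal sites for Hsp70, and colocalization cannot distinguish these from globin. Measure small-subunit loss and eIF6 recovery in the same preparation, then image several chain lengths. Most importantly, identify Hsp70's neighbors by crosslinking mass spectrometry, checking that globin gives detectable links. Unchanging counts with solely ribosomal contacts indicate probable background, while changing counts with globin contacts support engagement. The mechanism remains tentative, and neither outcome settles binding in cells.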